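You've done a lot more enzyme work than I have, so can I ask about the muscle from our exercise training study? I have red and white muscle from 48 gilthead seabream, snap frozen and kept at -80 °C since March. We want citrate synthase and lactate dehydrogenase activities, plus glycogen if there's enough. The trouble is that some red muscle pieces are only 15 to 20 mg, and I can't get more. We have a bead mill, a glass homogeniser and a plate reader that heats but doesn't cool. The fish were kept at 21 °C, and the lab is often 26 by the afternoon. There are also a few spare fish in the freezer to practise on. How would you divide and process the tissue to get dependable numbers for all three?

I'd make one homogenate per sample for all three assays. Weigh 15 to 20 mg frozen and grind in glass on ice in 19 volumes of 50 mM imidazole, 1 mM EDTA and 0.1% Triton X-100, pH 7.4.

Immediately put 100 µL, unspun, into perchloric acid (0.6 M final) to preserve glycogen. Later adjust to pH 4.8, digest with amyloglucosidase and measure glucose against an undigested blank. Spin the remainder gently, assay LDH that day, and freeze aliquots for citrate synthase.

Run both enzymes in triplicate at 30 °C, which your reader can hold, and report that temperature. Use the spare fish to confirm linear rates and find dilutions, especially for white muscle LDH. Mix treatments across plates, with a pooled reference on each.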